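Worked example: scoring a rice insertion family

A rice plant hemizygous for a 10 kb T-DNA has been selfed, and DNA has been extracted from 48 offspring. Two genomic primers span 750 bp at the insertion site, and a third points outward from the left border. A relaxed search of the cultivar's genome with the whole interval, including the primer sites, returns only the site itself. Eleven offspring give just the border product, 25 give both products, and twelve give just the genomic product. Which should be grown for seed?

The assay depends on the genomic product reporting an intact allele. That can fail in polyploids and duplicated regions, where primers deprived of their true target may amplify a related locus and make a homozygote look hemizygous. In such material, the product from plants with both bands needs sequencing. Here the search found no related locus, so the gel can be read directly.

1. Check the controls. Wild-type DNA should give only the genomic product, the hemizygous parent should give both, and water should give neither.

2. Identify carriers from the border reaction. It works only when T-DNA lies next to the genomic primer site. This family has 36 carriers.

3. Look for an intact allele in each carrier. With an extension time suited to 750 bp, the interrupted allele is far too long to amplify, so a band means that one chromosome lacks the insertion.

4. Assign genotypes. The eleven plants with only the border product are homozygous, the 25 with both are hemizygous, and the twelve with only the genomic product are wild type at this site. A sample with neither product would count as a failure and be repeated.

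5. Compare the counts with expectation. Selfing should give a 1:2:1 ratio, or 12:24:12 among 48 plants. The observed numbers fit well.

6. Repeat both reactions on the plants to be kept. A homozygous call rests partly on a missing band, which a single failed tube could also produce.

Grow the confirmed homozygotes for seed, together with a few wild-type siblings for comparison. The existing primers are adequate, and no additional sequencing is required.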